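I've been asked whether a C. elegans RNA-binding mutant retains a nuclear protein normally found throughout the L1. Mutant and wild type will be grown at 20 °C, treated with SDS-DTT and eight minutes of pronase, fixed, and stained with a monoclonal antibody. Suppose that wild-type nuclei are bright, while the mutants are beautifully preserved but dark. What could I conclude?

I'd be inferring absence from a reagent that has to work its way in. Material it never reaches contributes nothing, however good the preparation looks. Protein clumped on beads can give cleanly cut peptides yet fewer identified proteins, possibly because the enzyme misses buried material. My handsome, dark larvae might similarly be unopened, and I could wrongly report a missing protein.

I couldn't conclude anything yet. For unknown reasons, apparently ordinary strains need anywhere from 7 to 30 minutes of pronase, and occasionally even that fails. I'll sample each tube every few minutes and stop it only when fragments and single cells begin to increase. Before believing a dark mutant, I'll also require its nuclei to stain with an antibody against an unrelated protein.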